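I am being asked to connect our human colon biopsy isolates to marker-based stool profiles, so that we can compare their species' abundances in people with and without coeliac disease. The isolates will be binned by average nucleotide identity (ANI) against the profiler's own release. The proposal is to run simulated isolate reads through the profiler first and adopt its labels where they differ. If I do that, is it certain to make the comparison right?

A quick join on ANI labels could declare an organism absent from both groups, or credit it with a difference belonging to another bin. Most labels will agree, but a profiler can consistently report one bin's genomes under another, and using its own release doesn't prevent that.

So is the proposal certain to work? No. It shows what the profiler calls the genomes I test, whatever causes any disagreement. But a sample can overlook a discordant minority, and the benefit to downstream comparisons hasn't been demonstrated. The little evidence there is comes from MetaPhlAn4's January 2022 database, so I can't predict how many of my bins are affected. Finding out takes only modest computing time.

First, I'll run FastANI against the centroids, substituting a representative wherever one is lacking. Best hits over 94% identity and 30% alignment become working labels. That allows members to diverge by up to 10–12%, so I shouldn't assume they behave alike.

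Next, I'll use ART with `-ss HS25` on randomly picked genomes from every single bin, plus all those failing the cutoff. I'll begin with three to five per bin at tenfold coverage, knowing that these numbers are unvalidated. Each gets its own profiler run, with version, database and settings copied from the stool analysis.

Then I'll compare. Agreement leaves the label standing, and a unanimous alternative replaces it throughout the bin. For a divided bin, my first move is to profile everything in it, look for contamination and rule on each genome. Cutoff failures get the profiler's answer, and anything unplaced by both methods goes. If an isolate has an ANI label but its own reads produce nothing, I'll enter "unknown" for abundance.

None of this proves what species an isolate belongs to, so I'll preserve the ANI column. I will go ahead, join on profiler labels, and promise no more than that they predict the profiler's reporting.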